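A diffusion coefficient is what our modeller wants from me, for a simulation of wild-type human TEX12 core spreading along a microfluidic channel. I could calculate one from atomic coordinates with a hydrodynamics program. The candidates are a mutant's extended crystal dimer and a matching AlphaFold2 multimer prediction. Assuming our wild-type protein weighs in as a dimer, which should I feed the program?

I'll use neither. Diffusion depends on shape, and both models make the wild-type TEX12 core as much as twice its real solution length, even though their chain count is correct.

I need size-exclusion-coupled small-angle X-ray scattering on our exact sequence. I'll extract the maximum dimension and cross-sectional radius, then fit compact models to the full curve, starting with hairpins because the chains probably fold back. The modeller will get the coefficient calculated from a model that matches those measurements.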